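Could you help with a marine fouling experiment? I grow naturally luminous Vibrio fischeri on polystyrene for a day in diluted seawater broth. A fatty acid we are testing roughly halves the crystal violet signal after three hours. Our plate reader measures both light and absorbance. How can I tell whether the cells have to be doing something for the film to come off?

First establish what silences your films. Preservative azide levels may leave them active, making a cellular response look like matrix attack. Salmonella biofilms can require around 6% (w/v) sodium azide for two hours, which is unverified for Vibrio. Try 0.5–10%, tracking light quarter-hourly beside untreated wells, and take the lowest dose giving lasting darkness without biomass loss.

Pretreat, then apply fatty acid or vehicle, both with continued azide and after washout. Detachment that is blocked and then restored points to metabolic dependence. These quantities are potentially fatal, so use a fume hood and rinse before acidic staining.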